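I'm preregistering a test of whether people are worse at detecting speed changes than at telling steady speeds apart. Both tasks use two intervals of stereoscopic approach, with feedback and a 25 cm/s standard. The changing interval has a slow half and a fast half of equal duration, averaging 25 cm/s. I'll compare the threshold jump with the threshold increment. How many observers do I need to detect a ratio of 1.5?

A power calculation needs the value expected when nothing is wrong, and yours assumes that a jump inside one interval is equivalent to an increment across two. When the recorded difference exceeds the cue that suffices for a correct response, that baseline shifts. More observers only make the shift more significant.

Since your halves average 25, each lies just half a jump from the standard. An observer comparing end speeds with normal precision will give a ratio of 2. One comparing the changes within the intervals should give 1.41, assuming independent Gaussian noise. Your target of 1.5 sits between two predictions of no deficit.

Register (end speed − 25)/25 as the change threshold, since this is what corresponds to the ordinary Weber fraction. Keep 25 as the denominator, because the slower starting speed would inflate it. Read both tasks at the same accuracy, and make the hypothesis that the rescored ratio exceeds 1. Then choose the smallest excess you care about, estimate the standard deviation of observers' log ratios in a pilot, and calculate the sample for a paired test from those two numbers.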